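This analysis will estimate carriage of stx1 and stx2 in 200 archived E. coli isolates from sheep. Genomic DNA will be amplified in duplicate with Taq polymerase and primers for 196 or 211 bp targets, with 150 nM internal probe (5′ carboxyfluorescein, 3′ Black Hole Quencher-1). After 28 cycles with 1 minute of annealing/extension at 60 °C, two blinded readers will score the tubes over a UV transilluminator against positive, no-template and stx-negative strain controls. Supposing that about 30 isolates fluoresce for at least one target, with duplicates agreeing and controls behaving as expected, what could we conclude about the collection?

We would conclude that about 15% of the archived isolates carry stx1, stx2 or both. For 30 of 200, the 95% confidence interval is roughly 11 to 21%, treating the isolates as independent. We will report the numbers with stx1 alone, stx2 alone and both genes, counting each isolate once in the overall figure.

An isolate will be scored positive when both readers see fluorescence above the negative controls in both duplicates. Agreement between duplicates makes sporadic tube errors unlikely, and blinding keeps expectations from influencing the scores. The positive controls show that the reactions worked, while the no-template controls argue against contaminated reagents.

Primers can bind elsewhere in a bacterial genome, but that alone would not make these tubes fluoresce. The signal arises when the internal probe binds its complementary sequence and Taq cleaves it, separating the dye from the quencher. An unrelated product would therefore have to amplify efficiently within 28 cycles and also contain a close match to the probe that binds at 60 °C. That combination is very unlikely, and primer dimers would not supply the probe site either. The stx-negative strain provides a direct check, since it exposes the same reagents to an E. coli genome without giving a signal. Nonspecific amplification is thus not a credible explanation for about 30 reproducible positives, and they will be counted as gene carriers.

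The figure will describe carriage of the stx sequences recognised by these primers and probes in the isolates as stored. Toxin production and the proportion of sheep carrying such strains are separate quantities that this analysis does not measure. The collection will be reported as containing a substantial minority of stx-positive E. coli, roughly one isolate in seven.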